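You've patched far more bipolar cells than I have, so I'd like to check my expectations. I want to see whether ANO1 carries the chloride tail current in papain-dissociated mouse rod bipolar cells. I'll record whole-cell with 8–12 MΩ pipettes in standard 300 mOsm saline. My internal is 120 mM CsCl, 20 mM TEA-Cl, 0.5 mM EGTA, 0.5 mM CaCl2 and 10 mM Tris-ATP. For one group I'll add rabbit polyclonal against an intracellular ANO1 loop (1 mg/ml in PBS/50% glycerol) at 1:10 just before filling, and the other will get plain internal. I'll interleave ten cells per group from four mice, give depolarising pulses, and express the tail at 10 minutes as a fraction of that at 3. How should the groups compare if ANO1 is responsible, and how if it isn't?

I'm thinking about what else enters the cell with the antibody. A 1:10 dilution leaves 5% glycerol, roughly 0.7 M, taking that internal to around 1,000 mOsm against a 300 mOsm bath. Glycerol will diffuse in within about a minute, well ahead of IgG. Some will escape across the membrane, but the pipette continually replenishes it and water enters much faster.

I would expect marked swelling, blebbing and lost recordings in the antibody group alone. Your tail depends on calcium entry, calcium handling and chloride conductance, so swelling could reduce it through calcium-current rundown or obscure it with leak and volume-activated chloride current. Normalising to three minutes won't correct damage that is still progressing.

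Could IgG itself suppress the tail nonspecifically? At 0.1 mg/ml, roughly 0.7 μM, that seems minor beside the glycerol, and a matched IgG control would cover it.

As written, then, I expect the antibody group to deteriorate, probably with smaller or unmeasurable tails, whether or not ANO1 is responsible. I'd exchange the antibody into internal solution, removing glycerol and any azide, match the osmolalities, and compare it with identically treated nonimmune rabbit IgG, monitoring calcium current, leak and access resistance. After that change, ANO1 involvement predicts a lower ten-to-three-minute ratio with calcium current preserved, provided the antibody blocks function and reaches the terminal. Without ANO1 involvement, the ratios should match, although I'd check a negative result with an inhibitor such as Ani9.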